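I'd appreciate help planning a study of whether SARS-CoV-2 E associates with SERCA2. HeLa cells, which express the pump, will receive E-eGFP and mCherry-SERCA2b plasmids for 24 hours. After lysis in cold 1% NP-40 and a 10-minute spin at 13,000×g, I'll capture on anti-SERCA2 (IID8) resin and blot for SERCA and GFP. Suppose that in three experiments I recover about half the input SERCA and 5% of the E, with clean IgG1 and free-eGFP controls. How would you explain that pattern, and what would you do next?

E made in the ER can stay there, oligomerise or move on towards the Golgi, so only some of it can meet SERCA. Lysis and spinning leave insoluble material in the pellet, and washing strips off weak partners. IID8 captures both endogenous and tagged pump, including pump from untransfected cells. Recovering 5% of E with half the SERCA therefore implies that roughly 10% of soluble E remains associated, and possibly more was bound before washing.

The main alternative is that the proteins share residual membrane or detergent aggregates, which a 13,000×g spin would not fully remove and soluble eGFP would not reveal. However, 1% NP-40 usually dissolves ER membranes well, making a tenth of E a substantial amount to explain this way. Association after lysis is also possible, although dilution into excess detergent works against it.

The likeliest explanation is that a minority of E associates with SERCA2, directly or through a partner, and the unequal recoveries are unsurprising. Next, repeat the capture after a 100,000×g spin, probing for an unrelated ER membrane protein, and compare with mixed lysates from separately transfected cells. Reciprocal GFP capture and FRET in intact cells would then strengthen the case.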